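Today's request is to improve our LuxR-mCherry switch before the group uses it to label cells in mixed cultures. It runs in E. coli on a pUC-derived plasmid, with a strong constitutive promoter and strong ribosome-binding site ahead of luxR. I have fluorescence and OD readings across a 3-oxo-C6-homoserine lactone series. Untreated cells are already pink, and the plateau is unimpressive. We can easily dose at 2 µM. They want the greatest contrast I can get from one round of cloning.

A low plateau makes me want more LuxR. Yet strong transcription, strong translation and many gene copies may already supply a huge excess, enough to activate the reporter without ligand. Excess can also lower the plateau, perhaps by taking resources from mCherry synthesis, though that explanation is unproven. My main move is therefore to cut LuxR translation about a hundredfold or more. A medium site could leave it well in excess.

First, I'll include a luxR knockout in the cloning round. If it loses the pink background, LuxR causes the leak. If it stays pink, I'll turn to the reporter promoter or upstream readthrough.

Second, my lead design gets BBa_B0033, nominally 1% of BBa_B0034. Another gets that site plus an inefficient non-canonical start codon. The existing plasmid is my strong reference, and all three keep the same strong mCherry site.

Third, I'll run complete titrations, including zero, and fit background-corrected fluorescence per OD to S = b + (a − b)c^h/(EC50^h + c^h). Here c is dose, b is baseline, a is plateau, EC50 is the half-maximal dose and h is the Hill coefficient. I'll inspect a and b individually, because b may fall while a rises.

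Fourth, I'll choose the largest S(2 µM)/b. Sensitivity is what I expect to lose first. For a 95% response, EC50 × 19^(1/h) must stay at or below 2 µM, which permits an EC50 around 100 nM when h is 1. I stop weakening when that margin goes or the ratio levels off.

Finally, I'll compare each baseline with cells lacking mCherry, since dividing by nearly zero would flatter a design. If an unexpected start-codon mutant looks good, I'll see whether a weak site reproduces it.

These expectations rest on BjaR, a relative, so the three curves must show whether LuxR follows suit.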